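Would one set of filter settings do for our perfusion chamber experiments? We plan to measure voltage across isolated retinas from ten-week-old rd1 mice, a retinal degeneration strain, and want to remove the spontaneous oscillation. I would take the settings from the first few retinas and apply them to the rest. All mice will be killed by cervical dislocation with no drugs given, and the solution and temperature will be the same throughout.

Most people would measure the peak in the first retinas and reuse it, and here that is right. Reuse goes wrong in living adult rd1 mice when the anaesthetic changes: their corneal rhythm is near 7-8 Hz and about 1 Hz wide under urethane, but roughly 10-15 Hz and 5 Hz wide under ketamine/xylazine. Your tissue never meets an anaesthetic, and you will calibrate under the conditions of use. Set the filter from your first retinas and apply it to the rest as planned.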